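An organoid growth assay is meant to tell you what a treatment does to miniature tissues. But you propagate gut organoids by breaking them, and for unknown reasons fresh fragments succumb to a dose of interferon gamma that they tolerate 90 minutes later.

Or take a sensor meant to report the activity of the signalling protein TC10. Release the cells from their dish with trypsin and its signal sinks to baseline, concealing the effect of any inactivator. In each case, a routine step has changed the cells you meant to study.

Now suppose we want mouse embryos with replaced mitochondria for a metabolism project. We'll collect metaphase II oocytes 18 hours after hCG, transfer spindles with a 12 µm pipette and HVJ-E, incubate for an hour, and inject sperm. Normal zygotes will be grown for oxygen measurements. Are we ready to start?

Notice that we disturb a responsive cell just before we need it to behave normally. Aspiration and fusion are our fragmentation, and sperm is the treatment that meets an altered cell. We could lose embryos and blame their new mitochondria. But whereas rest helps organoids, here it can give the disturbance time to advance.

Even HVJ-E transfer can activate an oocyte, probably through calcium entry, and some spindles may reach anaphase before you inject. Results differ among laboratories, so first compare both orders in the same sessions, with about 80 age-matched eggs each and injection-only controls. For the reversed order, inject the intact recipient, give it 5–10 minutes in 2.5 µM cytochalasin B straight away, then exchange spindles, fuse without pausing, and wash well. Adopt that order if it brings fertilization closer to your controls.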